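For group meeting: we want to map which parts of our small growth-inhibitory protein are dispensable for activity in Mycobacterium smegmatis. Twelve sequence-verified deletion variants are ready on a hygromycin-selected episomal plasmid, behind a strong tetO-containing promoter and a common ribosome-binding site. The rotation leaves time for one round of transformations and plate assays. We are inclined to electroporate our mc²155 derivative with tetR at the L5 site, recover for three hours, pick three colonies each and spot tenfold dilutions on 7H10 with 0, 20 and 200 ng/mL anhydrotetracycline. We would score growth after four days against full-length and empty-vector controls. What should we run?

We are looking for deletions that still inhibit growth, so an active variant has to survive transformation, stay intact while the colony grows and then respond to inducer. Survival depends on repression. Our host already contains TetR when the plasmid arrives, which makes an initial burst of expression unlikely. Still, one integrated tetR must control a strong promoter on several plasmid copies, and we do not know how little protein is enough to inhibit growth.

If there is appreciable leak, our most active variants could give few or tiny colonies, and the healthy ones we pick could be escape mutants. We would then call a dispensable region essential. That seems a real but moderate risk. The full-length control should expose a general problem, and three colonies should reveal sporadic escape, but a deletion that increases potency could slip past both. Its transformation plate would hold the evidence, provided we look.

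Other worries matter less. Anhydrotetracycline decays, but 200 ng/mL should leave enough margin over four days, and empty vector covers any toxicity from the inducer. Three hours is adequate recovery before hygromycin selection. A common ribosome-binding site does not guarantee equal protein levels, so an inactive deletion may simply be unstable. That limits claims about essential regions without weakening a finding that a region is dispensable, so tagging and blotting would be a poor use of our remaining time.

That leaves the last requirement, the response to inducer. If a variant grows on anhydrotetracycline, how would we know that its promoter was fully on? TetR is still in the cell, and any remaining repression could keep a less potent variant below the amount needed to inhibit. The full-length control might clear that threshold regardless. We cannot tell how likely this is, but we have no second round, and the parental strain offers a cheap test with no repressor at all.

We should transform equal amounts of all fourteen plasmids into both mc²155 and the TetR derivative, in duplicate, then run the planned spots from the latter. An active variant should give drastically fewer colonies than empty vector without TetR, far beyond ordinary electroporation scatter. Normal colony numbers and sizes with TetR will exclude bad DNA and make serious leak unlikely. We will call a region dispensable if either assay shows inhibition, and report loss of detectable activity only when both are negative.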